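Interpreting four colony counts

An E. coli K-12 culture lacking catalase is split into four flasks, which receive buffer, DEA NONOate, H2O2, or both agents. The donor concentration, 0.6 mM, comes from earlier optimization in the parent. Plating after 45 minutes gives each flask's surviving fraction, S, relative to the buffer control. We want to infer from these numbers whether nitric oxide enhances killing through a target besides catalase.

One ordinarily reads no extra killing as no remaining target, but this assumes that NO can only do harm.

Independent effects multiply, so define I = log10[S(both)/(S(donor) × S(H2O2))]. At fixed peroxide and donor dose d, write schematically

I(d) = P(d) − C(d) − R(d).

Here P is protection, C is sensitization through catalase inhibition, and R is sensitization through respiratory blockade. This sum is only an approximation, and the mechanism behind P is unproven.

R plateaus near 0.03 mM donor. C keeps rising, because catalase is about half inhibited at 0.06 mM and almost fully at 0.6 mM. Wild type therefore favors high doses.

Deletion sets C to zero, leaving I = P − R. Beyond the plateau, additional donor raises P alone, so I can reach zero although R is substantial.

It follows that R shows best just after it saturates. Measure at 0.06 mM donor and 0.5 mM H2O2, looking for negative I. Those values apply to LB at pH 8, so check your own curve using 0.06, 0.15 and 0.6 mM donor across 0.25–0.75 mM peroxide.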